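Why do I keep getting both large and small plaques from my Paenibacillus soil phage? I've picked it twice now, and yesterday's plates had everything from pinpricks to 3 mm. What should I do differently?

Most likely you have one phage that adsorbs slowly. Particles that attach early make big plaques, while latecomers make pinpricks as the lawn matures. After two picks, a mixture of phages or a frequently arising plaque-size mutant is less likely.

To tell them apart, pick two or three well-isolated plaques of each size into 500 µL of SM buffer and plate dilutions separately, aiming for 20 to 50 plaques per plate. If every pick gives the full range again, the variation is very likely physiological and you can go ahead and make your stock. Two phages can sometimes stay together through picking, so when you sequence it, check all the contigs for a second genome before calling it one phage. If the sizes breed true, purify each twice more and compare restriction digests or sequences. If small stays small but large keeps throwing both, suspect carryover or an unstable variant.

For more even plaques, preadsorb for 15 to 20 minutes to a fresh log-phase culture with 2 to 5 mM calcium chloride, since older Paenibacillus cultures can clump or sporulate. You can confirm the cause by spinning down the cells and discarding unattached phage before plating, which should narrow the range. Use 3 to 4 mL of 0.4 to 0.5% top agar on level plates with no surface moisture.

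Include a lawn without phage, in case the pinpricks come from the host culture. If it shows plaques, restart the host from a single colony off your frozen stock.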